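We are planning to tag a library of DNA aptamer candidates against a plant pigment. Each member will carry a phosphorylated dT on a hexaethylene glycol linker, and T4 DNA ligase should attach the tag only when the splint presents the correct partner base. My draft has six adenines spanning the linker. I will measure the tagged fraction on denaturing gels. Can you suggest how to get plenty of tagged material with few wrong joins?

Compare splint spacers before committing the library: test two thymidines, six thymidines, two adenines and six adenines in duplicate at 2, 6 and 20 hours. For tethered dC at a short model junction, six adenines cut product roughly 10- to 40-fold relative to six thymidines, likely by staying stacked and keeping the junction beyond reach. Your base and library differ, so treat that as a reason to check your draft.

Give every design a mismatched control with G facing the dT. Tethered dT can ligate substantially opposite G with two thymidines. Two adenines suppress that error, although on such splints at the model junction, matched dT gives only about a quarter as much product as dC after six hours.

Work at 20°C with 3.3 µM substrate, 1.25 equivalents each of splint and tag, 4 µM ligase and at most 33 µM ATP. Quantify substrate, product and adenylate.

Adopt two thymidines only if they lead with good yield and reject G. Failing that, screen one to eight thymidines alongside two adenines, and take the spacer that best combines yield with mismatch rejection.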